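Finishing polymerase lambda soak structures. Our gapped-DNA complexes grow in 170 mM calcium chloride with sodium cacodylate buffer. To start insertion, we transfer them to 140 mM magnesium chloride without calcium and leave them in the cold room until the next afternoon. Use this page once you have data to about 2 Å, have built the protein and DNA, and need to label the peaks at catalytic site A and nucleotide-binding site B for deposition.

These peaks average over many active sites, which swap their metals at different rates. Site B can become entirely magnesium while A remains about 70-80% calcium. Abundant product does not prove exchange, since it builds up over the whole soak.

1. List every cation used, and start A at 0.7 calcium and 0.3 magnesium, because the growth ion may still dominate.
2. Refine with summed occupancy at most one and B-factors near the ligands' values, because occupancy and B-factor trade off. Keep site B and product independent, and vary the start to confirm convergence.
3. Refine calcium alone to occupancy p as a cross-check. A full site's calcium fraction is roughly (18p − 10)/8, because calcium ions have 18 electrons and the lighter ions have 10.
4. Loosen distance restraints to avoid bias. Magnesium gives about 2.1 Å, but 2.3-2.5 Å fits both calcium and sodium.
5. Seek calcium's anomalous peak. Trust its absence only if sulfur or phosphorus shows, since weak data hide peaks.
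6. Report your own approximate occupancies, because the starting ratio has thin support.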